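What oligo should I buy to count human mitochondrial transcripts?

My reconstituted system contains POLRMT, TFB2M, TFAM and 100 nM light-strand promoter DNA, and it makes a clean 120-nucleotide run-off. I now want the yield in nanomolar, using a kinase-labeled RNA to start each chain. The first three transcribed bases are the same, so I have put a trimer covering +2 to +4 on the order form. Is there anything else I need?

A yield measured with that oligo would probably make your promoter look weaker than it is. Ending on the first different base seems to fix the register, but the +2 to +4 trimer primes badly. It is also the dead end that forms when a dinucleotide picks up the +4 nucleotide early. The dinucleotide slips as well, so don't fall back on it.

Buy the +1 to +3 homopolymer and phosphorylate its 5′ end with your label. POLRMT extends it well and carries it through to run-off.

The advantage has not been quantified, so check your own reactions. Look for no ladder when only the repeated nucleotide is present, efficient one-base addition with only the +4 nucleotide, and your 120-nucleotide band with all four cold NTPs.

Use saturating primer in excess over product, optimize TFAM near 300 nM, and sample while accumulation is linear. With free primer retained on the gel, primed RNA concentration equals total primer concentration × run-off counts ÷ whole-lane counts. Expect roughly 500–1,000 nM.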